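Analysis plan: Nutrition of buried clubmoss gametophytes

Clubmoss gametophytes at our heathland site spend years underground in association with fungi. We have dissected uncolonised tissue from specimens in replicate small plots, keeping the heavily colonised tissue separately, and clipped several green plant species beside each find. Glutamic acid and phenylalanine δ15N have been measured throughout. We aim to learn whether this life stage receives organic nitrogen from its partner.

Each amino acid will get two contrasts: uncolonised tissue minus the neighbouring autotroph mean, and uncolonised minus colonised tissue, our rough fungal proxy. Support requires both amino acids to lie clearly above the neighbours, with phenylalanine gaining more over the proxy.

We will not classify specimens by trophic position. Plants fed by fungi can enrich phenylalanine strongly while leaving glutamic acid almost untouched, making the difference between them look autotrophic.

Extending this pattern to clubmosses is tentative, so we will check it against bulk isotopes. Proof of transfer would require labelling.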